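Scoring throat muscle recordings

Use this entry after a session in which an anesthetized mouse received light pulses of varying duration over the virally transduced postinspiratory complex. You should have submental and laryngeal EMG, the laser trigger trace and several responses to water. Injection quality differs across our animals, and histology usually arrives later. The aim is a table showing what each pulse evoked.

1. Subtract submental from laryngeal peak time, because normal swallows give positive values. Confirm this with water trials.
2. Compare burst durations across pulse lengths, because swallows outlast short pulses and barely lengthen.
3. Label clear two-channel bursts "atypical mixed" when they have negative lags, stay within the pulse and scale with it. Sparse, uneven expression can produce these instead of submental silence.
4. Tabulate them separately, since merging them inflates swallow counts or buries them in laryngeal activation.
5. Check left and right cell counts, because evidence for this explanation is still slight.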